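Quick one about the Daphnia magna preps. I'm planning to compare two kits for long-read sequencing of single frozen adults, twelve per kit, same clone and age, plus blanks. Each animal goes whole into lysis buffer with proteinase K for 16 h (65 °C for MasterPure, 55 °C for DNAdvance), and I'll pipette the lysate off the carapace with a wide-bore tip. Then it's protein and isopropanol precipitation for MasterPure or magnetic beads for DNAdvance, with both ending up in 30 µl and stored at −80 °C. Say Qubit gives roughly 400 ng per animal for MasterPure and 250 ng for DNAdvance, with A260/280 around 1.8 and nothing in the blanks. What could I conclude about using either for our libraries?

Long-read libraries depend on fragment length as well as mass, and neither Qubit nor A260/280 measures length. A preparation of 2 kb fragments can give the same readings as one of 50 kb fragments.

That matters here because a frozen, unground Daphnia thaws with damaged cells and a gut rich in digestive enzymes, while its cuticle slows the entry of detergent, chelator and proteinase K. Nucleases can therefore act before the buffer stops them. Sixteen hours of heat then adds depurination and nicking, more so at 65 °C than at 55 °C. Just one break per 5 kb would spoil a library aiming for 20 kb reads without noticeably changing the yield. Overnight digestion often preserves long DNA in readily penetrated tissue, but substantial fragmentation is credible in these animals, and wide-bore tips cannot reverse it.

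Whole animals also contribute DNA from gut algae, bacteria and any brood, which blanks cannot reveal. Host DNA probably dominates in gut-cleared adults, and matched animals should contribute similar amounts to both kits, so this is unlikely to explain the difference.

The supported conclusion is that the MasterPure protocol recovers about 1.6 times as much DNA, roughly 13 versus 8 ng/µl, with no obvious protein contamination. Both yields suit low-input workflows but fall below the roughly 1 µg often requested for standard ligation libraries. Neither kit has yet been shown suitable, and the higher yield could be the more degraded. Before committing all 24 animals, a few extracts per kit should be sized by Femto Pulse or genomic TapeStation, alongside animals gently crushed in buffer and digested for 30 to 60 minutes. The choice should rest on the mass above about 10 to 20 kb, confirmed with a pilot library.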